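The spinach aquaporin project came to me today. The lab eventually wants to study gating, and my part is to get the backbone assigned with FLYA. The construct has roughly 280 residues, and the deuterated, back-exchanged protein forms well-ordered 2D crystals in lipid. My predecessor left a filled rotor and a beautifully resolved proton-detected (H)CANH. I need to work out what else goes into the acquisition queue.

Even sharp amides overlap in a chain this long, so the six conventional carbon-matching 3Ds could leave me with just a quarter assigned. I will queue them with one extra pair now. Signal permitting, that means 4D (H)COCANH and (H)(CO)CACONH, which link residues through CO and CA jointly. Failing that, I will link nitrogens using 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Either could about double my coverage, and more spectra would probably contribute little. This is thinly tested, so I will compare FLYA runs on subsets of my data before booking anything further.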